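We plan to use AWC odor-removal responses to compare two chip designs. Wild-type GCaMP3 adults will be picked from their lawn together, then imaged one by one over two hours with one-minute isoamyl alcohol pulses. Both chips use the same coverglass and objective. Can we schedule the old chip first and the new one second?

Optical differences would be most people's worry, but the shared glass and objective largely remove it. Your schedule, however, gives the groups different pasts, and living tissue can retain a state after its cause has gone. In primate retina, dark flash responses can read high late in a recording, probably because intervening light has weakened a suppression.

Your corresponding variable is time since feeding. Adults fresh off the lawn can have essentially no AWC removal response, while starved ones respond. The new chip could win simply by receiving hungrier worms.

The mechanism is unknown and reports conflict, so first test separate animals in one chip after 0, 15, 30, 60 and 120 minutes without food, with buffer-only controls. Then stagger transfers to food-free plates so that every worm gets the shortest reliable interval, loading included. Alternate the designs, recording at least ten animals in each.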